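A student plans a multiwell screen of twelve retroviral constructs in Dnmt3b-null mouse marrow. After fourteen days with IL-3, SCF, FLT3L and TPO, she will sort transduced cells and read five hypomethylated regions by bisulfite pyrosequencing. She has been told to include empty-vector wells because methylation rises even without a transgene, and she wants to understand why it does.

**Why does methylation rise?** The cause is unsettled. Culture may sustain high expression of DNMT3A, which these cells retain, or lineage depletion and culture may enrich cells that were already more methylated.

**What does this do to her screen?** Cultured empty-vector cells read higher than fresh mutant marrow, so even inactive constructs can look like partial hits against a fresh baseline.

**How should she score it?** She should transduce, grow and sort empty-vector wells alongside the candidates, pyrosequence the same regions, and call hits only on gains above those wells.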